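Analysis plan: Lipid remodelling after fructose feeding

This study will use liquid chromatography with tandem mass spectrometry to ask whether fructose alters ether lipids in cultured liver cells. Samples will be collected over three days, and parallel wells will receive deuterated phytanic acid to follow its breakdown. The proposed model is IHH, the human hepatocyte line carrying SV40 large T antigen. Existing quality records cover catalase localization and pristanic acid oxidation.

We will replace IHH because it lacks PEX7. Enzymes bearing peroxisomal targeting signal 2 (PTS2) consequently remain cytosolic, depressing plasmalogens and α-oxidation whichever instrument measures them. Normal β-oxidation and PTS1-dependent catalase import cannot exclude this defect.

Phytanic acid tracing will use HepG2, with PTS2 import verified separately by punctate thiolase staining. Ether lipid profiling will use control skin fibroblasts. Because HepG2 can contain very little plasmalogen, our stock will join that arm only if its dimethylacetal to methyl ester ratios are comparable to those of fibroblasts in the same assay.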